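Today's reading reminds me that the chemistry used to detect something can create signals of its own. DNA footprinting reactions are meant to cut at guanine and adenine, yet they also cut the thymine substitute aminoallyl-dU, for unknown reasons. The extra fragments resemble exposed guanines, so protection is underestimated. An unusual molecule has met conditions presumed selective.

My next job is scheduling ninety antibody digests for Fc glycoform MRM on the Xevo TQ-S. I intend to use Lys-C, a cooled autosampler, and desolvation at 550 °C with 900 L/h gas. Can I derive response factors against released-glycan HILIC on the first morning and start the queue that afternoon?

My susceptible group is sialic acid, and my supposedly selective treatment is the hot spray. Its fragments would swell the smaller glycoforms' signals. Unlike extra bands, they can't simply be annotated, and a multiplier won't reliably undo transfer between glycoforms when compositions differ.

Calibration must therefore wait. Fragmentation in this source can be set by desolvation heat and gas, with capillary voltage contributing less, so an unchanging cone ramp won't clear it. I'll book a factorial run of those three around 400 °C, 400 L/h and 3 kV, measuring what fraction of a pure standard's signal appears one sialic acid lighter. Once that is minimal and sensitivity acceptable, I'll lock the settings, derive factors and validate them on separate samples.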